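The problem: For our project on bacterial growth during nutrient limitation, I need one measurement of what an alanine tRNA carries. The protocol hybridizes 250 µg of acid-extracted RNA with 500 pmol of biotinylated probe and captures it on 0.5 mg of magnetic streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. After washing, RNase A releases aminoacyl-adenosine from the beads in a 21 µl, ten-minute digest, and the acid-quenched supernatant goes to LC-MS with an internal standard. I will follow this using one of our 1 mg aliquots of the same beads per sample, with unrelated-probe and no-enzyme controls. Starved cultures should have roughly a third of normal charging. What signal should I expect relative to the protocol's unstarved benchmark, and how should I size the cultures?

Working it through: Your aliquot holds twice the protocol's beads, so the first question is whether that doubles capture and turns a third of the signal into two thirds. The original 0.5 mg can bind 625 pmol, which already accommodates all 500 pmol of probe. From typical bacterial composition, 250 µg of total RNA contains roughly 1,000 to 1,500 pmol of tRNA, of which one alanine species contributes some tens of picomoles. The probe is therefore already in excess, and extra beads have essentially nothing more to capture.

Could they instead cost you signal? A milligram of beads occupies only around a microlitre as solid, so it will not soak up the digest. However, you would be making a slurry of nearly 50 mg per ml, with twice the retained wash liquid and twice the surface. Spare binding capacity also rises from 125 to 750 pmol. Aminoacyl-adenosine is not biotin, so I would not assume it binds those sites, but poorer mixing and nonspecific loss of enzyme or product are plausible. I cannot put a number on that risk.

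Your controls would miss such a loss, because both should give little signal anyway. An internal standard added to the supernatant would also miss whatever stayed with the beads. Reduced recovery would then look like more severe starvation. Enlarging the digest could ease mixing, but would dilute the product for no gain in capture.

That leaves culture size. Tripling the RNA might restore the benchmark signal, but changes the hybridization, and nothing you describe suggests that a third is too little to quantify. Starved cells do generally yield less RNA. At a planning guess of 5 to 10 µg per ml at an optical density of one, you would need 50 to 100 ml harvested at 0.5.

I would split the aliquot, use 0.5 mg of beads, and grow about 100 ml for each 250 µg capture, including each control. Expect roughly one third of the benchmark, which I am fairly confident of provided this tRNA's share of total RNA stays similar.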